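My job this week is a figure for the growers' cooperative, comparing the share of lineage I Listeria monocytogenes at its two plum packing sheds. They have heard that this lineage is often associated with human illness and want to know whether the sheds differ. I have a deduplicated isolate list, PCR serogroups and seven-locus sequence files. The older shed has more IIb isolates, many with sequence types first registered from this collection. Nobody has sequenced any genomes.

The quick route would be to add IIb to IVb, divide by each shed's total and label the bars "lineage I." But the gap between my bars would then depend on those newly registered IIb types, whose ancestry nobody has checked. The assay calls IIb by detecting ORF2819, and certain lineage III strains carry it. Fruit sheds can hold a lot of lineage III. I could end up showing an excess of lineage I that does not exist, and another round of PCR would only repeat the mistake.

So the lineages have to come before the arithmetic. I will start by setting aside the established types, which keep their known assignments. For each new type, whatever its serogroup, I will search for a member of an established clonal complex with six identical alleles. Where I find one, I can normally adopt its lineage.

That leaves the types separated from everything known by two loci or more. For now, the IIb ones go into my spreadsheet as unconfirmed, with I or III possible. Core-genome distances would be my preference, but the files I have will serve. I will concatenate the loci in a fixed order, add references for lineages I, II, III and IV, align everything and compute a neighbor-joining tree.

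An isolate sitting firmly within a reference group gets that lineage, even against its serogroup. Its band pattern stays in another column, with no serotype attached. Anything weakly supported, or pulled different ways by different loci, goes out for genome sequencing.

Then I can calculate each shed's proportions, showing unresolved isolates as their own category. I must not swing the other way and call every new type lineage III, since they may all prove to be lineage I. There is also too little evidence for a general correction factor, so I need to place these particular isolates.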